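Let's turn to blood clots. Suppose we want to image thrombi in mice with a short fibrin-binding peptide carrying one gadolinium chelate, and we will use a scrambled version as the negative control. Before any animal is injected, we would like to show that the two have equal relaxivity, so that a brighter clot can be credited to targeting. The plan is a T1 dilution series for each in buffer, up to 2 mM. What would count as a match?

You might say equal slopes of 1/T1 against concentration. But those slopes mostly reflect the strongest tubes. A single-chelate peptide that binds tropoelastin roughly doubles its r1 between 20 µM and 2 mM in saline buffer at 20 MHz and 298 K. My money is on self-association there, and I'd watch for a rise in our pair too, though its size could differ. Two probes can agree when concentrated and disagree when dilute.

So assay both stocks for gadolinium, and run triplicate T1 measurements at 0.02, 0.2 and 2 mM. Take each sample's rate, subtract the buffer's rate, and divide by the millimolar gadolinium concentration. That gives you three relaxivities per peptide. Replicate the blank, because its error hits the weakest tube hardest, and carry plain Gd-DOTA through the same dilutions. If that drifts too, suspect your preparation.

Flat values earn one number per probe. With rising values, my first move would be to compare the curves near the concentration expected in the mouse. Call the pair matched only if they agree there, measured in serum at body temperature and at the scanner's field.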